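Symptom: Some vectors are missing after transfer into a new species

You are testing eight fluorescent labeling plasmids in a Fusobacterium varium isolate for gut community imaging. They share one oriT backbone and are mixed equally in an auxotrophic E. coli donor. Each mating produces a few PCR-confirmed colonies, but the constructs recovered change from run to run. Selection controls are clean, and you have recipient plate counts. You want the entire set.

Compare recipient pretreatments before spending more of the pool. Divide several independent cultures three ways: 12% (vol/vol) ethanol for 15 minutes, 42°C for 15 minutes, and no treatment. Wash every portion before adding donor, then mate and select identically.

Defaulting to heat may waste most of the attainable yield, because the helpful stress depends on the organism. In the related F. animalis, ethanol can lift efficiency about fourfold, while little should be expected from that heat treatment. This guidance has a narrow, single-strain basis and may not carry over to your isolate.

Measure viable recipients on both sides of the treatment, and calculate frequency and total transconjugants per mating. Let the total decide, because killing cells can improve frequency without adding colonies. If ethanol kills heavily, try less or expose more briefly.

Then scale up. Eight constructs need about 8 × ln(20 × 8), or 41, independent transconjugants for a 95% chance of completeness. Divide by your measured efficiency. At 10^-8, you would need about four billion recipients. Include a surplus for siblings, and confirm all eight by genotyping.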